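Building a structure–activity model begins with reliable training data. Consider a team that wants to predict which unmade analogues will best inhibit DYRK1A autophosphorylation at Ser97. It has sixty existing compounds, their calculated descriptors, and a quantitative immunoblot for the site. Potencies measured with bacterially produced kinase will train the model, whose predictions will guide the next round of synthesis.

Such potencies are meaningful only if the kinase acquires p-Ser97 during the assay. Because the event accompanies folding, dephosphorylated mature enzyme is unsuitable. Instead, express the activation-loop phosphomimetic Y319E or Y319D in E. coli at about 6 °C and purify it cold. Chilling defers Ser97 phosphorylation, while the substitution supplies its apparent prerequisite. Wild type prepared this way gains no signal, and the equivalent Tyr321 mutants aggregate. Establish an ATP-dependent increase before gathering training data, and confirm leading predictions on newly synthesised wild type.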